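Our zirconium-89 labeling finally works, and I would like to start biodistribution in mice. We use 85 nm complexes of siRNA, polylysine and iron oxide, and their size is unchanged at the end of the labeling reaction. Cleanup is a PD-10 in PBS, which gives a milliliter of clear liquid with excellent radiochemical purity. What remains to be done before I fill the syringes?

Put that milliliter through a sterile 0.22 µm PVDF filter. The cleanup itself can clump these complexes into micron-sized aggregates that may stick in the lungs, and neither clarity nor radiochemical purity excludes them. Plan on keeping about 80% of your material. Then measure the filtered liquid's concentration and fill each syringe with dose per kilogram × mouse mass ÷ that concentration, within your permitted volume. Formulations may differ, so first use a nonradioactive batch to verify recovery, siRNA retention and a single size peak with a polydispersity index below about 0.3.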